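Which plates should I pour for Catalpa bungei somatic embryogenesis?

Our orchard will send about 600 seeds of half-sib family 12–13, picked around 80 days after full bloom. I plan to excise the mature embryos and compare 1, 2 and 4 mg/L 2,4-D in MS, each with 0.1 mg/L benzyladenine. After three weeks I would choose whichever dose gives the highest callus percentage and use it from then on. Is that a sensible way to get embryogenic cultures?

Screening 2,4-D doses for the most callus is the standard approach, but here it would pick a winner among dying cultures. With little cytokinin, 2,4-D gives these mature embryos only brown callus, which does not survive prolonged subculture.

Replace the whole recipe with MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. That is the change that matters most, and it gives green callus from just over half the explants. Cytokinin dominance is probably why, though dropping 2,4-D could also explain it. Going up to 2.0 mg/L BA gives similar green callus with extra browning.

Lay the embryos on it whole and hold them at 25°C. I would use 16-hour days at about 40 µmol/m²/s. The best induction lighting is unsettled, but tissue normally needs light to turn green. When the cotyledons, hypocotyl and plumule emerge, cut them apart and grow them on the same medium. At day 20, tally green, yellow and brown callus individually, and transfer to fresh plates every three weeks.

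Next, take the compact green callus. It can produce embryos and plantlets, although it has not been shown to beat yellow callus. Put it on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16-hour days at about 50 µmol/m²/s. DKW is clearly better than MS or Woody Plant Medium for this step, and nearly half the pieces should become compact and yellow-green.

Those go back to MS, now with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Do not stay on DKW, which gives no embryogenic callus with these hormones. Allow up to six weeks for roughly one in seven to convert.

From 600 explants, that works out to around twenty embryogenic calli. Skip the dose screen and start the entire shipment on BA and NAA.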